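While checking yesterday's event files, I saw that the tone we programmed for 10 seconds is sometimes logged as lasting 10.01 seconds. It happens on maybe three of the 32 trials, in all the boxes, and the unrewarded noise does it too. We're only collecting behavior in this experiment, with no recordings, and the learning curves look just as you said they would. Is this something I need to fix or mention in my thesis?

No, there's nothing to fix. An extra 0.01 seconds is almost certainly one tick of the control software's clock. Many behavioral systems update every 10 milliseconds, so an event occasionally gets executed or timestamped on the next tick. Seeing it in every box and with both cues fits that, and a 0.1% difference on a few trials is far too small to affect what the rats learn.

It doesn't need a mention in your thesis either. Just describe the cues as lasting 10 seconds and keep running as you are. If your analysis script finds cues by looking for a duration of exactly 10 seconds, use the event codes instead so that those trials aren't dropped.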